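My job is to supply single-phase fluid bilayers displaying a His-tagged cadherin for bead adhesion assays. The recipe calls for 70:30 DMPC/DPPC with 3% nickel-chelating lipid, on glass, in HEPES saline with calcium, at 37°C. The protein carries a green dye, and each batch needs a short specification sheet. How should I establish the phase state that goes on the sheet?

These lipids finish melting around 31°C, so I'm certifying something that sits near a boundary and then gets decorated. When two states are almost equally stable, decoration may be enough to swap them, and a test of the starting material can't reveal that.

Here the decoration is cadherin. If it orders some of the lipid, a phase diagram or bare scan would have me writing "single phase" on a patchy surface, and the adhesion results would be interpreted accordingly.

Neutravidin bound to biotin anchors apparently induces gel nanodomains in this lipid pair, while fluorescence stays even and bleached spots refill completely. Nobody knows the mechanism, so for a His-tag linkage I have only a suspicion, and need to look.

I'll image 3 µm fields by AFM at 37°C, add cadherin in the liquid cell at assay density, wait an hour and image again. Then I'll bleach the labelled protein on 70, 80, 90 and 100% DMPC, keeping glass, anchor fraction and loading alike. New features, together with full recovery but reproducibly slower diffusion than on pure DMPC, would suggest islands within connected fluid. In that case I'll move the recipe well into the range where diffusion levels off.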